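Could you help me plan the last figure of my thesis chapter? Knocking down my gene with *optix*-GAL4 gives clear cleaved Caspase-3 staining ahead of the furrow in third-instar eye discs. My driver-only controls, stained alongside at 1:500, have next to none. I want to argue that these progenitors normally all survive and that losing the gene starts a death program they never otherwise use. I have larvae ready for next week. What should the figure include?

A figure made from those images could present an increase in normal death as an entirely new event. Caspase-3 staining can show induced apoptosis while missing the baseline, so your bright knockdown does not validate your empty controls. More of the same controls would share that bias.

1. Stain both genotypes with anti-cleaved Dcp-1 (Cell Signaling, Asp216), initially at 1:200. This matters most. Run Caspase-3 on separate siblings, as both are rabbit antibodies.
2. Add phalloidin, take confocal stacks and examine the strip immediately before the furrow. Evidence for a normal apoptotic band is thin and conflicting, so let your controls tell you whether you have one.
3. On maximum projections, measure the Dcp-1-positive share of pixels in the anterior eye field, holding acquisition and threshold constant.
4. If controls label, knock down *reaper*, *hid* and *grim* together and look for that share to approach zero.

With specific control signal, describe any excess in your knockdown as increased apoptosis. If neither antibody labels controls, write that little was detected with either marker under your conditions. You still could not claim that all progenitors survive.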